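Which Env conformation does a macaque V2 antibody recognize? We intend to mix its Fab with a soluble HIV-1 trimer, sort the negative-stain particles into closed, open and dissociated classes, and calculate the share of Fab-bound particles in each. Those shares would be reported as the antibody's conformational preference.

Let T be the number of bound trimers and P the number of bound protomers. The intact share is T/(T + P). It falls to zero if the Fab splits every trimer it binds, but also if the Fab merely collects existing protomers. Zero therefore identifies no mechanism. To separate the two, compare total protomers, bound or bare, relative to trimers after equal incubations with and without Fab.

T also depends on the Env. Some V2 Fabs give no bound trimers with one construct and plenty with stabilized CH505.N156Q SOSIP. Hence a zero calls for that second construct, all the more if N156 loss aids neutralization.

T further requires good starting trimers. Some N156 mutants show weak PGT145 binding and extra non-native particles, so measure binding before PGT145 purification and examine the Fab-free product by EM.

Finally, the known complexes match the occluded-open state at low resolution, with protomers rotated outward and V1–V3 still in the closed position. Add that class, and if T is zero, repeat on CH505.N156Q before reporting a preference.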